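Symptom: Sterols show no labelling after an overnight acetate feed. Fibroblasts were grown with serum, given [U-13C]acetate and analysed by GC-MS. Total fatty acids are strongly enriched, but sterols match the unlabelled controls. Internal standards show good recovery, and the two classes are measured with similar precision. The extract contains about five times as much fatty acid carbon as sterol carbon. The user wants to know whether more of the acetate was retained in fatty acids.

Accept that reading. A flat signal misleads when it belongs to the much larger pool, where as much label as its neighbour received can be diluted into the natural 13C background. That situation calls for 14C. Here the flat pool is the smaller one, so equal incorporation would have made sterols about five times more enriched than fatty acids, which could not have been missed. The labelled fatty acids also confirm uptake. Report that fatty acids retained more acetate carbon, and list sterol enrichment as below detection.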